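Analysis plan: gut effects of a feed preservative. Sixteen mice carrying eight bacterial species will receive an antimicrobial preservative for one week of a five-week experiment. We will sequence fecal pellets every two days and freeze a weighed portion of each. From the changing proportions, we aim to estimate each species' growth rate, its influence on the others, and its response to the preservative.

Total load will be measured by qPCR on the frozen portions, because a log-ratio Lotka-Volterra fit treats it as constant. When load swings widely, growth rates can lose all agreement with an absolute-abundance fit, while interactions and treatment effects hold up. Evidence for this is confined to one antibiotic-treated mouse dataset, so we will check it for the preservative.

1. We will divide the loads by their mean and calculate the variance.
2. We will fit both models by ridge regression, using proportions times scaled load as absolute abundances. The reference will be the always-present species whose log proportion changes least.
3. We will subtract the reference's absolute parameters from the others, then correlate the fits separately for growth, interactions and preservative effects.
4. We will refit with mice omitted and penalties varied, setting aside coefficients that change sign or rank.

Whatever the variance, only stable parameters on which the fits agree will be interpreted. If it approaches or exceeds the rough cutoff of 1, we will draw no conclusions from the log-ratio growth rates.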